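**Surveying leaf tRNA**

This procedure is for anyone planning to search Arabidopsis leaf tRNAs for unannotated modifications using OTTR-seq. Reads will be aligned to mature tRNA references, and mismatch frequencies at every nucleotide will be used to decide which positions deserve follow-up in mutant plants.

Let unmodified controls set the mismatch cutoff for each nucleotide. In archaeal libraries, G and C with no annotated modification often pass both 5% and significance testing, an excess that seems to reflect error inherent to those bases. Leaf libraries may behave similarly.

1. Process unmodified transcripts beside the leaf RNA, so that both encounter the same enzyme and conditions.

2. Apply a beta model to each position, using the 75th percentile of that nucleotide's rates as the reference, and require adjusted p < 0.05. A rate cutoff is still necessary because abundant reads make even slight excesses significant.

3. Compare the proportions of control A, C, G and U positions that are significant above 5%. Pooling them would hide any imbalance.

4. Where G or C clearly passes more often, lift its cutoff, trying 10% first and leaving A and U at 5%. If all backgrounds fall comfortably short of 5%, one cutoff suffices.

5. Save weaker significant positions as candidates, since a stricter cutoff also excludes real modifications.

Order mutant lines first for the sites that clear their own nucleotide's cutoff.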